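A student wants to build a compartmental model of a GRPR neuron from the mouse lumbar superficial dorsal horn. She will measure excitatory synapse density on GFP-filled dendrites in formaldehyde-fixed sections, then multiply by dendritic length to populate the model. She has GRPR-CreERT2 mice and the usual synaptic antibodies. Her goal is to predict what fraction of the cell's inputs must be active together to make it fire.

**1. Why would the usual Homer count be a poor basis for this prediction?**

Homer staining is very weak at many of this cell type's excitatory synapses and almost invisible at some. Her model would probably receive too few inputs. If firing takes a given number of active synapses, dividing by too small a total overstates the fraction required.

**2. Could bright staining elsewhere in the section, or normal Homer1 mRNA, justify using Homer anyway?**

No, because both accompany the problem. Synapses on surrounding cells typically stain better, and in situ hybridisation shows no shortage of Homer1 mRNA in GRPR neurons. Whether the synapses hold less protein or conceal the antibody's epitope is unresolved. In either case, she needs a marker that does not rely on detecting Homer.

**3. How should she get the density?**

She should express PSD95-tagRFP, which appears in most spines and exposes sites with scarcely any Homer signal. She injects AAV9.flex.PSD95-tagRFP at 4.95 × 10⁹ gene copies together with AAV8.flex.GFP at 2.58 × 10⁸ gene copies, using 300 nl per spinal site. Four to five days afterwards she gives one or two 3 mg doses of tamoxifen intraperitoneally, then allows two weeks before fixation.

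She excludes dendrites that express only one construct. With the presynaptic channel switched off, she counts red puncta within green spines and shafts, and afterwards verifies that they face glutamatergic boutons. She also compares spine density with that in mice given only the fill, as raising PSD95 may alter the synapses being counted.

She cannot simply scale up a Homer count, because the numerical gap between the markers is unmeasured. She should populate the model with the verified tagRFP density multiplied by dendritic length.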